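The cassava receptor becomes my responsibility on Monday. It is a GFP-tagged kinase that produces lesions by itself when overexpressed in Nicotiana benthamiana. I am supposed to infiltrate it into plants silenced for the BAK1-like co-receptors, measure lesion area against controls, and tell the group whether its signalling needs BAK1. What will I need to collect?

I need protein samples as well as photographs. Overexpressed Arabidopsis SOBIR1, also a receptor kinase, becomes scarcer in N. benthamiana under this silencing. If that carries over to my kinase, small lesions might just mean little receptor.

I'll include an unrelated GFP-tagged membrane protein of distinguishable size, then immunoprecipitate and blot both from equal total protein at around 40 hours. If my receptor holds up, I can take the lesions at face value. If it drops, the second protein will indicate whether the loss is selective.

My first fallback would be unsilenced leaves expressing the interfering BAK1 variants D416N or C408Y, with wild-type BAK1 and neutral controls. I'd measure receptor abundance and its phosphoprotein-to-total-protein stain ratio on day two, then lesions on day three.

My bench mate asks, "How much can you trust that fallback, and what if it lets you down?"

It suppresses SOBIR1 responses in these leaves, but for my kinase it is a trial, and receptor levels could shift again. If they do, I'll try altering the inoculum. If I still can't match them, or the variants do nothing, I'll report lesions and abundance together and leave out the signalling claim.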